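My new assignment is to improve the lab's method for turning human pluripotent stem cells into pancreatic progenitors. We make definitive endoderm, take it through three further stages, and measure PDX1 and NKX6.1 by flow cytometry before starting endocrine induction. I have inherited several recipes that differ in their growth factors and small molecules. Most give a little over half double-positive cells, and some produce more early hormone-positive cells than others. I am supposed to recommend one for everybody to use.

What does a good progenitor need to do? It needs to become a beta-like cell, and our two markers cannot promise that. Recipes with similar double-positive percentages can range from productive to nearly useless. Breaking the tie in favor of fewer premature endocrine cells could even eliminate the best recipe.

I will begin by marking which recipes lack BMP inhibition, because in those an intestinal program can sit inside the very population we count as a success. To see it, I need CDX2 measured in the same cells as PDX1 and NKX6.1 at the close of stage 4. Definitive endoderm will serve as my negative sample.

Next I will display CDX2 versus NKX6.1 and work out what fraction of PDX1+/NKX6.1+ cells is also CDX2+. Getting that denominator right is essential. A productive dish can contain CDX2+ cells that are mostly NKX6.1-negative, so overall CDX2 would give the wrong ranking. I want lots of double-positive cells with little overlap. How little is unsettled, and I will have to calibrate it against C-peptide+/NKX6.1+ yield for each line.

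Where overlap is high, my first adjustment will be continuous Noggin, 50 ng/mL from stage 2 through stage 4. Any alternative must both reduce CDX2 and keep the progenitor population, which abbreviated Noggin schedules cannot be relied on to do. I will watch every line for progenitor loss from the stage 2 exposure, particularly as this remedy has had little testing.

Then comes the deciding experiment. All finalists and our current recipe get one common endocrine induction, with NEUROD1 and NKX2.2 read around the third day and C-peptide/NKX6.1 as confirmation. I cannot skip this for low-CDX2 cultures: 100 nM LDN193189 confined to stage 2 cleans up the markers without the endocrine gain that sustained Noggin brings.

I will recommend whichever recipe yields most, noting that the ranking applies to our induction and that other cues might suit the losers better.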